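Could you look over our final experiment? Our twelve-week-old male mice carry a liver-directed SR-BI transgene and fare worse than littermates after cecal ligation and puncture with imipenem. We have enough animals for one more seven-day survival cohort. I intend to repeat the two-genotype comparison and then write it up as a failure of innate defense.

Split each genotype into vehicle and steroid arms, using methylprednisolone plus fludrocortisone from the end of surgery. Excess liver SR-BI can nearly exhaust resting adrenal lipid and weaken the corticosterone response, even with negligible adrenal transgene expression. A simple repeat cannot distinguish that from failed immunity.

Ask whether treated transgenics outlive vehicle-treated transgenics, and make the same comparison within littermates. Converging genotype curves can mislead, since steroids may harm controls. If transgenics benefit, confirm depleted adrenal lipid and low septic corticosterone before concluding that the adrenals contribute, because steroids also dampen inflammation.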